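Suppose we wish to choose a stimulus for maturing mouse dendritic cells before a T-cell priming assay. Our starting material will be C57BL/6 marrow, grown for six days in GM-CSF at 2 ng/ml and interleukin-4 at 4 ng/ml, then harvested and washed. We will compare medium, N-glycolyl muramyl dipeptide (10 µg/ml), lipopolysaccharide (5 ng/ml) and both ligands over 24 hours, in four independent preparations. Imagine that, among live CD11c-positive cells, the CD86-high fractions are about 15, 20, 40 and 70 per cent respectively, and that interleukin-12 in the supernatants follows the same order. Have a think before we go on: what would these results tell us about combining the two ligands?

We would conclude that the ligands together mature the cells better than either alone, and we would choose the combination for priming. Muramyl dipeptide adds 5 percentage points over medium and lipopolysaccharide adds 25, so additivity predicts about 45 per cent. Reaching 70 suggests synergy at these doses, provided our four preparations agree.

Could other marrow cells, such as granulocytes, account for this? We score CD86 within live CD11c-positive cells, which excludes most contaminants, and every treatment starts from the same mixture. Other cells might contribute some interleukin-12, but that would not undo the maturation measured cell by cell. We can go ahead with both ligands for 24 hours.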